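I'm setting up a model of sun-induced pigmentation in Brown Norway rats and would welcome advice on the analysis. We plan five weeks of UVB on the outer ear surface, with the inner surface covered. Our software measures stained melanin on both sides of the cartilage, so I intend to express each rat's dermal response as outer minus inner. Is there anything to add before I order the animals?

Add matched rats for sham irradiation. In C57BL/6J mice, the shaded dermis can pale as the exposed dermis darkens, with little overall change, so your subtraction could roughly double the response. That evidence is limited and may not extend to rats, which your shams will let you check. Stain both groups together and obtain each animal's dermal melanin area per millimeter of ear. Compare outer with sham outer, inner with sham inner, and total with sham total, giving ratios and confidence intervals. Reserve "net gain" for an increased total.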